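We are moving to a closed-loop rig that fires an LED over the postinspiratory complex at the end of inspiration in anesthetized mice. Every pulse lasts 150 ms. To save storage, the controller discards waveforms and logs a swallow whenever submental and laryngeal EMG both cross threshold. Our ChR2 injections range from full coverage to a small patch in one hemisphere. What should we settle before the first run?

Save the waveforms and interleave pulses from 40 to 200 ms. Patchy, asymmetric expression can drive both muscles without a swallow, which would fool your coincidence detector, and a single pulse length cannot reveal duration scaling.

Log a swallow when the submental peak leads, activity continues beyond brief pulses, and duration is roughly constant. Add a separate atypical label for paired bursts that peak laryngeal-first, end within the pulse and stretch as it lengthens.

Evidence for this pattern is limited, so validate the detector on water swallows and compare its labels with blinded histology.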